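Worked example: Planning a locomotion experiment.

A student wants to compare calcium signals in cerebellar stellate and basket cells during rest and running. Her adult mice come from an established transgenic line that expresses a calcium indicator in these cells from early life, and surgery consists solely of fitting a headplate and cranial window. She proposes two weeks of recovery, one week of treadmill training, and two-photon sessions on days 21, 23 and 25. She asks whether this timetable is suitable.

The timetable is suitable, and she should book it as proposed.

A three-week delay causes trouble when these interneurons lie near a local injection of AAV-hSyn-D3cpv. In that preparation, indicator accumulates quickly enough for imaging by days 3–4, and the cells may deteriorate by about day 6, or day 12 if mannitol was given before the virus. Recovery, training and imaging must then be fitted backward from that deadline.

Here the indicator comes from an inherited transgene, and no virus is injected. The cells have carried it since early life, and fitting a window does not set off a new surge of expression. There is consequently no injection deadline to count back from and no reason to give mannitol to disperse virus. Compressing the schedule would only sacrifice recovery and training.

She should let the window settle, train the mice during the third week, and record on days 21, 23 and 25. The ordinary checks of animal welfare, window clarity and cell morphology apply, and she can compare rest with running within each session.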